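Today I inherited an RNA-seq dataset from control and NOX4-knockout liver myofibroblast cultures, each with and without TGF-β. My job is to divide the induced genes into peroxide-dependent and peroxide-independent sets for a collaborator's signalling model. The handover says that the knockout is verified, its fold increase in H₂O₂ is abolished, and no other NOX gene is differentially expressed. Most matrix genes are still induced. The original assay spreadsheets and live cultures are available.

It is tempting to label every surviving gene peroxide-independent, but that assumes these cells are short of peroxide. All I know is that TGF-β adds none. If their baseline is already high, I could misclassify most of the matrix programme.

So the spreadsheets come first. I'll work out H₂O₂ / (mg protein × hours) and put the four groups on one axis. Low, flat knockout values would support depletion, whereas high, flat values would point to another supplier.

NOX1 stays on my list despite its steady counts, because partners govern its activity. I'll look up CYBA, NOXO1, NOXA1 and RAC1, then confirm changes by blot. More p22phox would fit compensation, though it wouldn't prove the cause. The evidence is mixed across labs, so I must check these cultures.

Next I'll add NOX1 siRNA to the knockout and see whether peroxide and matrix induction fall together. If so, I'll confirm with single and paired knockdowns in unedited cells and another line. Until output is demonstrably suppressed, my label will read "induced despite NOX4 loss".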